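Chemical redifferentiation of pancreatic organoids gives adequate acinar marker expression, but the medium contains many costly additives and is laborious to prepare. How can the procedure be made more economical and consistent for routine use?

Start by preparing the additives as frozen premixes, then test which ones you can omit. Premixing reduces labor and variation immediately, while dropping recombinant proteins usually saves the most money.

- Combine compatible DMSO-soluble compounds at up to 1,000 times working strength and store single-use aliquots at minus 80°C. Freeze proteins separately with 0.1% BSA, and use complete medium within a week.
- Omit one additive at a time, starting with expensive ones and those sharing a pathway. Include full-cocktail and expansion-medium controls, and measure Cpa1, Ptf1a and Krt19 by qPCR.
- Test the promising omissions together, because redundant compounds can cover for each other. Then try half doses of the costly components that remain.
- Use 10 to 20 µL domes in 48-well plates with about 250 µL of medium, and standardize seeding density, passage range and matrix lot.

Adopt the simpler recipe once it matches the original in three independent runs, ideally across different lines and including amylase protein or secretion. Keep a batch of reference cDNA to detect later drift.

If most additives prove necessary, buy in bulk and keep the cultures small. For sustained, heavy use, inducible expression of Ptf1a, possibly with Mist1, may reduce reliance on the cocktail, but it takes time to validate and is less suitable for studying how differentiation normally begins.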